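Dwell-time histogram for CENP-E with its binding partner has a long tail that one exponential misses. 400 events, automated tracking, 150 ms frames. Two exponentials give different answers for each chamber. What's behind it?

My best bet is a poorly constrained fit, with a tail that includes some stuck or aggregated motors. If those 400 events are split among chambers, each slow component may rest on a dozen or so dwells, too few to fix its amplitude and lifetime.

1. Sampling noise is the first thing to test. Fit unbinned dwells by maximum likelihood, allowing for your detection cutoff, then resample the pooled data at each chamber's size. If the fits scatter similarly, the chambers don't really disagree.

2. Stuck motors or aggregates vary with surface preparation. Look for immobile or unusually bright spots, and similar events off the microtubules. Spin the protein just before use and improve passivation.

3. The tracker may be joining separate visits or retaining motors paused at microtubule ends. Tighten gap closing, lower the concentration and exclude ends.

4. There may be a real mixture of free and partner-bound CENP-E. The slow fraction should then rise with partner concentration while both lifetimes stay roughly constant.

The quickest check is to inspect the 20 longest events on kymographs, alongside CENP-E alone. If they look clean, label the partner, collect 1,000 or more events, and fit globally with shared lifetimes. Measure bleaching too, since it caps the slow lifetime. Should the fit remain unstable, report survival curves and the fraction outlasting a fixed time.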